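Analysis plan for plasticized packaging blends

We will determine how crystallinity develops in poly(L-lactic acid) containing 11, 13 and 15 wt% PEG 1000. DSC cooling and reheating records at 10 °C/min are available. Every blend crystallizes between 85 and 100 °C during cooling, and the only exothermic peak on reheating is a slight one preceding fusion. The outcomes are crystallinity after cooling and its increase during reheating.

Each step will receive its own crystal form. PEG allows low-temperature α, while α′ accumulating during reheating can explain the exotherm. Assuming α′ throughout could overstate crystallinity by about 30% in relative terms.

H(T) will be excess heat capacity above the liquid baseline, integrated from the melt, per gram of poly(L-lactic acid). With T in °C, Δhα = 45.7 + 0.74T − 0.0011T² J/g and Δhα′ = Δhα − 24.8. Cooling gives Xα = max(H/Δhα). Reheating, below the exotherm, adds (H − XαΔhα)/Δhα′. Diffraction will check these assignments because direct evidence is narrow.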